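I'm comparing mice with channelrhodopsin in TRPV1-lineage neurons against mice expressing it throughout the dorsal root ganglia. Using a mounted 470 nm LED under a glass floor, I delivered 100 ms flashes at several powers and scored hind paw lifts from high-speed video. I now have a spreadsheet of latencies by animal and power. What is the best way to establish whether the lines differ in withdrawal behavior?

Vary the light's time course too. Sudden onset makes afferents fire together, which can mask differences across your whole power series. Add a linear rise from zero over 15 s, identical for both lines and scaled so the quicker one withdraws after about 1–2 s. Run seven or more per animal, counterbalanced with flashes, ending each at withdrawal and censoring nonresponses. Compare each animal's median and SD/mean between lines, because one line may be consistent while the other alternates between prompt and late responses. Ramps may not separate every pair, so plot both waveforms.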